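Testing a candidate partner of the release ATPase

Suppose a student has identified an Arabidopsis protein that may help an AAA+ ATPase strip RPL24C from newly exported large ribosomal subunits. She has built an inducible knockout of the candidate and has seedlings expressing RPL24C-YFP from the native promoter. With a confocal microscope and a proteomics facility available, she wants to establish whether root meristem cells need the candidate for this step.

Her natural choice is to watch RPL24C-YFP build up in the cytosol, as its equivalents do in yeast and human cells. In Arabidopsis meristems, however, the fusion is about as bright in the cytosol as in the nucleolus from the outset, and blocking release lowers its cytosolic signal. Because the microscope counts free and bound molecules alike, she could wrongly dismiss her candidate.

A better reporter is nearly absent from the normal cytosol and cannot leave the particle until RPL24C does. The first choice is N-terminally tagged YFP-NOG1-1. She should verify that it is nucleolar in uninduced roots, then image induced and control meristems at about three days without changing settings. A rise in mean cytosolic intensity minus background indicates a block. Imaging evidence is still limited, so her cutoff must come from variation among her own control roots.

The release order is inferred from yeast, and other maturation defects might also displace this reporter. She should therefore analyze cytosolic 60S gradient fractions by mass spectrometry, normalize to total signal, and look for enrichment of RPL24C, NOG1-1 and BUD20.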